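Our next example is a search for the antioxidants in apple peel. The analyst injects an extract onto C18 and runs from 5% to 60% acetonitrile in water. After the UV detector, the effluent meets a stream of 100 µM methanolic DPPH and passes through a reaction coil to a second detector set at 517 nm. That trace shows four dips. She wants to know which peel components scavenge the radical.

You may remember that DPPH and watery gradients can be a troublesome pair. When you inject a mixture that already contains the radical, the separation reduces some of it, sometimes all. In that arrangement you test increasing concentrations of DPPH alone and work where the ratio of radical to reduced form has levelled off.

Now follow the plumbing here. What goes through the column? Only the apple extract does. The radical joins afterwards, so it never undergoes the separation, and the millimolar threshold does not apply. She can keep her 100 µM reagent and read the trace in the ordinary way.

Each dip marks something that bleached DPPH in the coil. She subtracts the travel time between the detectors from each dip's time and matches the result to a UV peak. A routine solvent injection shows which features belong to the baseline. She then identifies the matching peaks with standards and spectra. Remember that a dip's size reflects both the amount of a compound and its reactivity, so the deepest need not be the most potent.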